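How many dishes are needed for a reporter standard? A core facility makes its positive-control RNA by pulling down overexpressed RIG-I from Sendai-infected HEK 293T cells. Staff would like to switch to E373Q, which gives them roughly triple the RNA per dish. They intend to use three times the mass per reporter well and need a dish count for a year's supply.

Base the order on wild type. E373Q RNA is likely to be essentially inactive, and tripling the dose is unlikely to rescue it.

The proposed adjustment works only if the mutant captures as much viral RNA as before. Because it cannot hydrolyze ATP, it apparently remains on plentiful host duplexes and has little capacity left for viral ligands. Extra mass can therefore accompany a large loss of usable material.

Before changing constructs, test one small batch. Transfect about 250 ng per well of a 24-well plate, including RNA from an irrelevant-protein pulldown as background. Read the mutant's background-corrected activity per mass against a wild-type dilution curve. Multiply this relative activity by the mutant-to-wild-type RNA yield ratio per recovered protein. The proposal requires a product near one. A background-level reading supplies only an upper bound and cannot support a dish count.

The exact loss is uncertain, and measuring viral RNA in inputs and pulldowns would help confirm its cause. For ordering, divide the wells needed annually by the adequately stimulated wells obtained per wild-type dish.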